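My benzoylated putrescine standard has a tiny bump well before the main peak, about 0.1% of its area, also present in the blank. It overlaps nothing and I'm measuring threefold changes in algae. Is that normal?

Yes, that's normal. Since it's also in the blank, it is background from the reagents or solvents, quite possibly benzoic acid from hydrolysed benzoyl chloride. At 0.1% and overlapping nothing, it has no bearing on a threefold change. Leave it out of the integration, keep running a blank with each batch, and carry on with your algae.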